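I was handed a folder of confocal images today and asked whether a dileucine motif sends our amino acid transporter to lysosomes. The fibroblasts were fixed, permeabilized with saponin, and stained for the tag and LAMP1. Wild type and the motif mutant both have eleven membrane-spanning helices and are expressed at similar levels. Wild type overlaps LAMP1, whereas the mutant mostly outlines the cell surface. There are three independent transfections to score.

Permeabilized cells can lose soluble protein, leaving a minor bound pool looking like normal targeting. If this protein cycled through the cytosol, I would need its lysosomal share in live cells. But with eleven membrane-spanning helices, neither version has a soluble pool to lose, so these images will serve. I'll mask on LAMP1, subtract background and compare lysosomal fractions as usual. A reproducible drop will mean the motif supports lysosomal sorting. Findings on fixation vary, so I'll make my routine check that wild type and LAMP1 stain consistently across batches.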